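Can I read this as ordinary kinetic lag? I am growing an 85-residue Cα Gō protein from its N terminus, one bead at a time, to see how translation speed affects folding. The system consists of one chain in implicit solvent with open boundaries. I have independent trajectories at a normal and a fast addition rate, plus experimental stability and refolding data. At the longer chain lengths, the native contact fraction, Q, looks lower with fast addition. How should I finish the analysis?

Yes, kinetic lag is the natural reading.

Addition speed needs extra care when a chain grows inside a ribosome tunnel. There, residues can arrive more quickly than the chain diffuses out, and the resulting crowding appears to push Q up, although the evidence is limited. The interval then has to cover travel along the tunnel as well as folding.

Your system is a single chain in solvent with open boundaries. It has no walls to pile up against and no passage to clear, so you have no escape time or tunnel occupancy to measure. Quicker addition simply leaves less time to fold at each length. You can proceed in the standard way.

1. Confirm that your contact energy reproduces the experimental folding free energy of the complete protein. Otherwise, partial chains may be too stable or too unstable.

2. Put your rates on a physical scale. The real time per residue equals your simulated interval × (experimental refolding time / simulated refolding time). These models fold orders of magnitude faster than real proteins, so the raw nanoseconds are not biological times.

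3. Within each trajectory, average Q over the time spent at each length. Use the same contact definition and normalization for both rates.

4. Average those values across trajectories, for which 30 to 50 per rate is reasonable. The standard error is their standard deviation divided by the square root of the number of trajectories. Do not count frames as independent samples.

5. Subtract the fast profile from the normal one. The standard error of that difference is the square root of the sum of the two squared standard errors. Plot the difference with its confidence interval against length.

Where the fast profile is clearly lower, report that folding lags behind synthesis at that speed. Where the profiles overlap, report no detectable rate effect. State that the conclusions apply to a chain growing free in solution.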